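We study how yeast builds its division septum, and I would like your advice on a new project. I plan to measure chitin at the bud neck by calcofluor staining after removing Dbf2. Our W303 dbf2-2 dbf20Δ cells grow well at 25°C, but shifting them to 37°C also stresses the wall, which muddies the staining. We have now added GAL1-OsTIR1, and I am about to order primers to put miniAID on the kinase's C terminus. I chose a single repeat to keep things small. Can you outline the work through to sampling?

Your construction needs one extra stage at the start, which is to bring in CDC14-TAB6-1. A single repeat sounds gentle, but it is lethal on dbf2-2 when DBF20 is absent, just as three repeats are. The mutant kinase has too little activity to spare, and the fusion is fatal before the cells ever meet galactose or auxin.

CDC14-TAB6-1 acts dominantly to let Cdc14 escape the nucleolus more easily, doing part of Dbf2's job for it. With that support you can use 3×miniAID, obtain healthy cultures, and still halt their proliferation on demand.

**Build the strain.** Introduce the allele by a cross or by integration, and sequence it. Transform that strain with the 3×miniAID-kanMX cassette and plate on YPD containing G418 at 25°C. Confirm both correct targeting and retention of the dbf2-2 mutations.

**Test the switch.** At 30°C, spot transformants and the untagged parent on YPD and on 2% raffinose plus 1% galactose, with or without 0.1–0.25 mM indoleacetic acid. Only the tagged cells given both inducers should fail. Bank independent clones, listing their markers and any remaining wild-type CDC14.

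**Time the sampling.** Blot for the tagged protein at intervals after induction at 30°C, and stain when the blot shows depletion. A culture can stop growing with some kinase left.

**Score the cells.** Record budding, DNA content and lysis along with chitin. Septin rings can still split and new buds can form, so the necks will not all be at one stage.

**Match the controls.** Give every comparison strain CDC14-TAB6-1 and the same temperature, sugars and auxin, and compare equivalent cell-cycle stages. Cdc14 itself influences cytokinesis, so check in the untagged strain that the bypass does not mask your chitin readout.

This lethality and rescue are established in W303. They do not mean that tagged wild-type DBF2 would need the same help.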